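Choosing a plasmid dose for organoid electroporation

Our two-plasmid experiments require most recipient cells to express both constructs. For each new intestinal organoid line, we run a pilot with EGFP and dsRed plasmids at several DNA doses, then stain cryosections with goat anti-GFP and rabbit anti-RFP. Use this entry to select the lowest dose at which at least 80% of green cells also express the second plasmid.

1. Electroporate additional organoids with each plasmid alone. The EGFP-only batch matters most, because certain rabbit anti-RFP antibodies detect EGFP too and could make an inadequate dose pass.
2. Fix, stain and image these alongside the pilot, using all antibodies. A control lacking anti-RFP cannot reveal what it binds.
3. Score red in EGFP-only cells from faintest to brightest, since false signal may rise with expression and mimic a dose response.
4. If they are red, stain again without anti-RFP. Disappearance implicates this primary, which should be replaced and the controls repeated. Persistence suggests secondary binding, bleed-through or autofluorescence.
5. Set a threshold that rejects EGFP-only cells and retains dsRed-only cells, so that specificity does not cost you real positives.
6. Count the validated pilot and choose the lowest passing dose. Unchecked counts are unsafe: if true co-expression were 50% and 80% of the remaining green cells stained falsely, you would read 90%.

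Record the antibody lot and control outcome. Evidence for this cross-reaction is sparse, so our own controls must settle it for organoid sections.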